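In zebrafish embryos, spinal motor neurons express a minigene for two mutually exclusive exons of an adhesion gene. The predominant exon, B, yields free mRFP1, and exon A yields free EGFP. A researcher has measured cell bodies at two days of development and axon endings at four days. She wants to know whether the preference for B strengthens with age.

1. Would higher red/green at four days settle the matter?

No. Terminals can favor the dominant exon more than somata, so she must compare ages within one compartment. The evidence comes from one fly gene and needs checking in fish.

2. How should she calibrate?

She should add a color-swapped construct and calculate B:A = sqrt(original red/green × swapped green/red) for each compartment and age.

3. How can she test a compartment shift?

She should calculate log2[(terminal B/A)/(soma B/A)] per animal at one age. Matching signs across constructs implicate the exon, while opposite signs implicate color.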